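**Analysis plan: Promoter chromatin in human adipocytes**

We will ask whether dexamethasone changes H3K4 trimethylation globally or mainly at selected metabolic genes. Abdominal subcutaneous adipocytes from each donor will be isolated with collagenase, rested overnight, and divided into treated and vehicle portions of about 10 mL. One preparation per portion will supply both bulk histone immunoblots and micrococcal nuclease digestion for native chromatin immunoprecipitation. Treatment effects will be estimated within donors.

The conventional preparation begins with nuclear isolation, which gives variable histone yields from adipocytes. Were bulk histones our only requirement, we would homogenize whole cells in 0.33 M sulfuric acid and then remove the oil, expecting two to three times as much protein. Here the same preparation must deliver intact nucleosomes. Acid strips histones from DNA and would erase the link between a mark and its promoter.

Cells will therefore be lysed gently with protease inhibitors, the fat removed, and nuclei collected through a sucrose/NP-40 cushion. We will count the nuclei and reserve a small aliquot for acid extraction and blotting. The rest will be digested to mainly mononucleosomes, with fragment size checked by electrophoresis and an input sample saved before immunoprecipitation.

Global H3K4 trimethylation will be normalized to total H3. Promoter signal will be measured by quantitative PCR as a percentage of input, and both outcomes will be analyzed as paired differences between treatment and vehicle. All samples will be processed by isolating nuclei first.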